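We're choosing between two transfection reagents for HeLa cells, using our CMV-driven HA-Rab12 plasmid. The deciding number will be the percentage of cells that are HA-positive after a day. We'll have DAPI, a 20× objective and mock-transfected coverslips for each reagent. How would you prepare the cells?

Nonspecific staining is the obvious worry, but your mock coverslips will show where to set the threshold.

An abundant protein that moves on and off membranes does raise another issue, since fixing its free form can obscure where the rest sits. Rab12's Golgi pool can disappear this way with either end tagged. For localization, you'd try a short, cold digitonin extraction before fixing and verify that it helped, as results are mixed between labs.

Your cells may well have that haze, but a hazy cell and a cell with a crisp Golgi each count as one positive. The percentage is unaffected.

Just fix for 15 minutes in 4% paraformaldehyde, permeabilize with 0.1% Triton, stain, and divide HA-positive cells by total nuclei.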